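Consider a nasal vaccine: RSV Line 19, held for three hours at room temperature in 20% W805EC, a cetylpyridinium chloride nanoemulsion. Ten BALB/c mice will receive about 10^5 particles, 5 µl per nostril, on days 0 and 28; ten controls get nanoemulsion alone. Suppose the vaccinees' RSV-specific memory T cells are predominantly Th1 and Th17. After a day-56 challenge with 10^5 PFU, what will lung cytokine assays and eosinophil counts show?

My first question is whether any virus survives the preparation. A 20% emulsion of this kind carries roughly millimolar cetylpyridinium, and with droplets a few hundred nanometres across, a 10 µl dose holds roughly 10^10 to 10^11 droplets against 10^5 virions. The surfactant will not run out, and envelope disruption should take minutes, against the three hours allowed. Leaving one infectious particle per dose would require no more than about five logs of killing, so a live infection is unlikely to explain the immunity. It also would not reverse the recall of memory cells already stated to be Th1 and Th17.

Next I wonder about the antigen dose. At roughly a femtogram each, 10^5 particles amount to only about 0.1 ng, although there would be much more if the count refers to infectious units. That could limit priming, but the presence of specific memory is given, and the replicating challenge will supply ample antigen for recall.

Then I compare the rates. Memory cells respond within about two to four days, whereas the controls' primary T cell response peaks around days six to eight. Faster clearance in vaccinees could therefore narrow or even reverse the IFN-γ difference in late lung samples. That affects the size of the difference, but gives no reason for a switch to Th2. Eosinophil recruitment depends largely on IL-5 and IL-13-driven eotaxin, which IFN-γ opposes, while IL-17 mainly recruits neutrophils.

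I expect vaccinated lungs to show more IL-17 and an earlier, stronger IFN-γ response than controls, clearest at roughly days four to six or after antigen restimulation. IL-4, IL-5 and IL-13 should be similar to or below control levels, bearing in mind that Line 19 itself induces some IL-13. Eosinophils should stay low, without the eosinophilia associated with formalin-inactivated vaccine, although neutrophils may rise modestly.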